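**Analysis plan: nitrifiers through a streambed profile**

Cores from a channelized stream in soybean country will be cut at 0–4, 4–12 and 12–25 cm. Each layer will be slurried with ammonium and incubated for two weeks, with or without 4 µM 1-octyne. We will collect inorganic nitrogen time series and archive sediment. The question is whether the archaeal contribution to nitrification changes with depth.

The primary outcome will be named "octyne-resistant nitrification". In shallow stream sediment, bacterial ammonia oxidizers multiply and nitrate accumulates despite this dose, whereas in deeper sediment it can nearly eliminate production. Equating resistance with archaea could therefore create a false depth trend.

Every layer will also have a no-ammonium control and an amended treatment with 6 µM acetylene. We will calculate rates from nitrate plus nitrite and express the octyne rate as a fraction of the uninhibited rate. Initial and final qPCR of bacterial and archaeal amoA will give a fold change for each treatment.

Where octyne almost abolishes production against an active control, we will conclude that archaea contribute little. Elsewhere, bacterial fold change will govern interpretation. Layers with no growth in either treatment will be incubated longer. Layers with growth and nitrate production under octyne will keep the primary label. Layers with growth only in its absence will be partitioned by subtraction. We will compare archaeal shares across depths using only these last layers and those where production was almost abolished.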